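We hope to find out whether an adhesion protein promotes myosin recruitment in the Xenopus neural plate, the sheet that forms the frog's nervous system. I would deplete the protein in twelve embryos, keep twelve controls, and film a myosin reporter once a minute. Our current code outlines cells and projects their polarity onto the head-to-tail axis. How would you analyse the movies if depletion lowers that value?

I would examine strength and orientation separately. In the early Drosophila germband, which elongates the embryo, alignment differences exaggerate how far twist mutants fall below normal on projected myosin polarity. Unprojected amplitude is not clearly different, though it briefly increases slightly faster in normal embryos. That finding isn't consistent across labs or established in frogs. If it carries over, you could mistake reorientation for lost recruitment.

Take the period-2 Fourier component of each cell's perimeter intensity, keeping its amplitude and angle before averaging. Compare amplitude, its rate from the preceding to the following frame, and absolute misalignment, with embryos as replicates.

*"What makes the flies line up differently, and does your advice hang on that?"*

Probably the mesoderm, a tissue that folds inwards normally but not in the mutants, pulls myosin-rich junctions into line. Slight extra recruitment to back-to-belly junctions could instead shift the polarity axis. The advice holds either way, because projection multiplies amplitude by cos(2δ) whatever produces the misalignment δ. Run the separate comparisons, and measure density on the myosin-rich junctions if amplitude or rate differs.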